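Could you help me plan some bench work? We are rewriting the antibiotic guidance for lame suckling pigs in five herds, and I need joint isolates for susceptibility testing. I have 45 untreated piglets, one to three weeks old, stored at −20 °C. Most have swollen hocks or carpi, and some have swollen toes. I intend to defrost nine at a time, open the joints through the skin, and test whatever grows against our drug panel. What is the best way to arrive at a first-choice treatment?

A swab taken through thawed skin can collect bacteria from both the surface and the joint. If you test everything that grows, your guidance may reflect the resistance of skin flora. Searing alone is unreliable because hair and folds shelter organisms, so the essential additions are alcohol before the flame and a control joint.

1. Defrost under refrigeration, and leave the body cavities closed until the joints are done.
2. Choose each piglet's two worst joints and, if there is one, a normal-looking opposite joint. Take this control first, using the same technique.
3. Clean away dirt and **treat the skin with 70% alcohol**. This may roughly halve mixed cultures, although a quarter to a third could still be mixed.
4. Allow it to evaporate, and put the bottle and wipes well away from the burner.
5. Flame for 2–4 seconds, then incise with a fresh sterile blade.
6. Rub the swab on the synovial membrane without brushing the cut edges. Dispatch it in Amies medium that day.
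7. Open the joint completely and describe any lesions.
8. Starting with your first nine piglets, calculate mixed cultures divided by joints sampled, separately for affected joints, controls and each joint type. Toes and fetlocks will probably be worst.
9. Compare how often each species appears in affected and control joints. *Staphylococcus hyicus* can cause arthritis, but it also lives on skin and may be common in both. Bear in mind that some controls will be truly infected.
10. For your drug panel, prioritize known pathogens in moderate or profuse pure growth from joints with lesions. Use histology for uncertain cases.

The benefit of alcohol is not firmly measured, and mixed growth only approximates contamination, so watch your figures at step 8. If they stay high, consider aspirating joint fluid from new cases under sedation or immediately after euthanasia.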